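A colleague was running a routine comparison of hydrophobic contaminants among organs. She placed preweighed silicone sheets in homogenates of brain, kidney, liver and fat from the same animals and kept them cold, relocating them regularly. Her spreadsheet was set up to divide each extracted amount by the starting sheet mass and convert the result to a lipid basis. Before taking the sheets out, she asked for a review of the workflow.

The workflow needs a second weighing before anything is extracted. Silicone absorbs lipid, and the contaminants dissolved in it would be credited to the polymer. A gain of only 1% inflates the result by nearly a quarter.

She should wipe each sheet, give it a quick water rinse, dry it and return it to the microbalance. Its gain divided by its starting mass m gives f. The spreadsheet should then calculate C = A / [m(1 + Kf)], with A the blank-corrected amount and K the compound's lipid/PDMS partition coefficient, or roughly 23. The lipid-based value is KC.

One shared factor would miss differences in uptake of twofold or more. Scaling by tissue fat could even reverse the order, because kidney, though leaner than brain, tends to give about double the gain. That ratio is poorly established, so she should check it against replicates and blanks.

She should report each animal's organ ratios both ways. Kidney relative to brain may move by only about 7%, so large contrasts will survive, while small ones may not.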